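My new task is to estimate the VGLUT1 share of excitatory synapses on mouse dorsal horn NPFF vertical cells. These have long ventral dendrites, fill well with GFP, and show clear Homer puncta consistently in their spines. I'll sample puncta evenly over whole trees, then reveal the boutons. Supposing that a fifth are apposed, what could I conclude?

The obvious objection is that sampling within an afferent's termination band inflates its share, but I'm covering whole trees. I am also letting one stain define a synapse, which goes wrong when a cell type has many synapses that it barely labels. GRPR neurons have that unexplained problem with Homer, despite bright neighbours and normal Homer1 mRNA, and need viral PSD95-tagRFP with their fill.

The sign of it is spines without puncta. My cells' own spines consistently have clear ones, which is just the condition under which Homer is a reasonable marker. I'll use it as planned, and could conclude that VGLUT1 boutons supply about a fifth of these cells' excitatory synapses.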